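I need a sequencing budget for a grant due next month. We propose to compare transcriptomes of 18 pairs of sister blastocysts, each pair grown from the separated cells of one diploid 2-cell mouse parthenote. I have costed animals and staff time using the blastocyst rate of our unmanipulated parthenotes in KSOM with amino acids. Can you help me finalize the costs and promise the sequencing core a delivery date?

Sister blastocysts from parthenotes can be scarce in KSOM(aa) even when unmanipulated parthenotes and fertilized twins do well, so neither rate can support your costs or date. First grow separated parthenote cells in SAGE 1-Step and a second commercial single-step human IVF medium, with around 25 pairs per medium from the same activations. Count pairs delivering both blastocysts. Cost the animals from that fraction's lower confidence bound, adding activation, splitting and library losses, and then book sequencing. Only one laboratory's experience underlies this warning, so let your own yield decide.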